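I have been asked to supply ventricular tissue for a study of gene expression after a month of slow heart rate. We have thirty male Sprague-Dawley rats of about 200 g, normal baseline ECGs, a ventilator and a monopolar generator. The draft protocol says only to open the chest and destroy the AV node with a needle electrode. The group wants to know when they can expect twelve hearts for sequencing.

The rat AV node can be destroyed from the surface, although it lies beneath it. That matters for my twelve hearts, because an energized needle sticks and tears the muscle on withdrawal. I could lose about half the animals to bleeding.

I will amend the protocol to use a 0.8 mm wire, polished round. A 2 mm tip would usually touch the aorta and kill the rat. With anesthesia, ventilation and analgesia, I will enter the right third intercostal space, move the auricle with a swab, and rest the wire between the fat pad and aorta, clear of the vessel. I will coagulate at 20 W for 5 seconds, repeating once if block is absent after a minute, then watch for two hours.

Tissue qualifies only if five-minute ECGs show dissociation at weeks one, two and four, though these could miss intermittent conduction. Unpowered shams will provide control hearts.

Results differ between labs, so before promising a date I should pilot this and count lasting block among all operated rats.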